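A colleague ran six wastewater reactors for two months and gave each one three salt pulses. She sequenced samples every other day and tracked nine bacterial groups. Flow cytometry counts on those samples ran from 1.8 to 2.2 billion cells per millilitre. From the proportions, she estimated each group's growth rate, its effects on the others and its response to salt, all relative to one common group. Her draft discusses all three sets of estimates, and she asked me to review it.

Data like hers arise because sequencing reports each group's share of a sample, leaving out the total load N. A log-ratio Lotka-Volterra fit therefore treats N as constant. When load swings widely, with a mean-scaled variance near or above 1, its growth rates can lose all agreement with an absolute-abundance fit, while interactions hold up fairly well and perturbation effects best.

Her counts, however, stay between 1.8 and 2.2 billion. Divided by their mean, they have a variance of about 0.01 at most. Her approach is appropriate, and I followed her steps without finding anything to change.

1. She smoothed the nine proportions as (p + 0.001)/1.009, so that zeros had usable logarithms.
2. She chose as reference D the always-present group with the lowest variance of Δlog p/Δt.
3. She regressed Δlog(pᵢ/p_D)/Δt on the preceding proportions and a salt indicator. The intercept gives relative growth, and the slopes give interactions and the salt effect.
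4. She tuned a separate ridge penalty for each of those three classes, leaving out whole reactors.
5. She re-expressed the salt effects by subtracting the coefficient of the group that was steadiest during the pulses.
6. She checked forecasts for omitted reactors against a prediction of no change.

The ordinary qualifications belong in her discussion. Each coefficient is a difference from the reference, so a weak effect may have a different sign in absolute terms. Because proportions sum to one, the penalties decide how a constant is split between growth and interactions. The model also cannot describe true extinction or colonization, and a good fit does not prove a mechanism.

Load gives her no reason to refit or withhold anything. The draft can go ahead with all three sets of estimates, including growth.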